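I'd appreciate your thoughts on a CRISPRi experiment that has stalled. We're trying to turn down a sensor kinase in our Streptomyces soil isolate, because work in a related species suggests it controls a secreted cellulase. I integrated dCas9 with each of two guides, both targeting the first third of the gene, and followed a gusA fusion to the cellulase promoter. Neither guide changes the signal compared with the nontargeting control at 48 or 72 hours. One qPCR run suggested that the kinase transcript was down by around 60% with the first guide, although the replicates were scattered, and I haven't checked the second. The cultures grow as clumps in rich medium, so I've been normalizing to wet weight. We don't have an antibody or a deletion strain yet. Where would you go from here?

I'd check that the reporter responds in your growth conditions, and start making a null now. A 60% knockdown could easily do nothing, because two-component output is often insensitive to kinase abundance, so you haven't yet tested the hypothesis.

1. Establish induction first. Rich medium may keep the cellulase promoter off, leaving nothing to lose. Wash control mycelium into minimal medium with 0.5% glucose, cellobiose or cellulose, and sample at about 6, 24 and 48 hours. Include promoterless and constitutive gusA controls. If only the constitutive control gives signal, check the native cellulase transcript to distinguish a faulty fusion from failed induction.

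2. Reduce the noise. Use standardized spore inocula and baffled flasks or springs, with three or four independent exconjugants. Normalize initial GUS rates to lysate protein, since clumps trap variable amounts of water.

3. Retest both guides under inducing conditions. Measure kinase and cellulase transcripts against hrdB, with no-RT controls. Check that the guides pair with the nontemplate strand, which represses much better within a gene. If knockdown stays below roughly 80 to 90%, confirm dCas9 expression and try two or three guides near the transcription start.

4. Make an in-frame deletion. Since you can already introduce DNA, a suicide vector with about 2 kb flanks is a reasonable route. If double crossovers are scarce, introduce an early stop with CRISPR-BEST base editing. Complement any phenotype from an integrated copy, and skip the antibody.

If the null still induces normally, knock out the partner regulator, which may be receiving phosphate from elsewhere. If that also does nothing, I'd conclude that this system isn't required under these conditions, and compare the mutants with the parent by RNA-seq.

While you clone, spot your existing strains on carboxymethylcellulose agar and stain with 0.1% Congo red, followed by a 1 M NaCl wash. It's a cheap check on secreted activity, although other cellulases can mask the loss of one.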